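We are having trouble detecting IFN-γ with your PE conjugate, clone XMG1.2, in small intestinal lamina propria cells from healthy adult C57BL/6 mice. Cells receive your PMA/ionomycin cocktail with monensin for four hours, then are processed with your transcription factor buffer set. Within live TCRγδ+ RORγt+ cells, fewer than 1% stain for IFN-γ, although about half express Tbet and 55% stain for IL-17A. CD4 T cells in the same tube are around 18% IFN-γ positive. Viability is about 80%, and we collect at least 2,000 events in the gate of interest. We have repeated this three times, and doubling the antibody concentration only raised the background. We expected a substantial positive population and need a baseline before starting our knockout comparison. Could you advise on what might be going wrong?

The most likely explanation is that these cells need priming with IL-23. Your 18% positive CD4 cells show that the antibody, cocktail and buffers work, and 55% IL-17A shows that the γδ cells respond. Intestinal RORγt+ γδ cells from healthy mice can express Tbet yet make little IFN-γ with PMA/ionomycin alone. They remain IL-23-responsive type 3 cells, and priming brings out IFN-γ, largely alongside IL-17A.

We suggest returning to your original antibody concentration and splitting one preparation as follows:

- Repeat your current stimulation as the reference.
- Prime with mouse IL-23 at 40 ng/mL for three hours, then add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin for 3.5 hours. This is our first choice for inducing IFN-γ.
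- Prime with IL-12 at 20 ng/mL on the same schedule. Although it is the usual IFN-γ inducer, it tends to reveal fewer IL-17A/IFN-γ double producers. The size of the gap is uncertain, and this well will show it in your mice.
- Culture with monensin alone to establish background.

Add the transport inhibitor only after priming, since prolonged exposure is toxic. If numbers allow, test whether IL-12 plus IL-18 or IL-1β plus IL-23 (10 ng/mL each, overnight) improves on IL-23 alone. IL-7 at 10 ng/mL helps survival in longer cultures, and NK cells or ILC1s provide an internal positive control for IL-12 plus IL-18. Check RORγt staining after culture, as responders that downregulate it could leave your gate.

A less likely contributor is incomplete retention of a weak signal by monensin, which one extra well with brefeldin A will test. You can also check your Tbet gate against a fluorescence-minus-one control and a Tbet-negative population, in case background has inflated that estimate, as the response requires Tbet.

If the cells stay negative while the controls respond, first check that your IL-23 is active, since IL-17A staining does not prove that priming worked. Then sort them using a reporter or surface markers and measure IFN-γ in supernatants after 48 to 72 hours with cytokines, or test cells from inflamed intestine.

Your reproducible result of under 1% is a usable ex vivo baseline. For the knockout comparison, run it alongside the best cytokine condition, ideally in littermates, since the current assay could reveal an increase but leaves no room to detect a decrease. Report double and single producers separately, and name the stimulus.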